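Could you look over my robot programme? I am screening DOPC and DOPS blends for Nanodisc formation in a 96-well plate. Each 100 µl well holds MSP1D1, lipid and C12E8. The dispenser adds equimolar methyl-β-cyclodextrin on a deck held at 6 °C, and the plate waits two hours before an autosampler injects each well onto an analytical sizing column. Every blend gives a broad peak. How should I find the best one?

Chilling the deck is customary with fluid lipids, but with cyclodextrin, cold DOPC and DOPS form fewer, less uniform discs. Detergent capture probably outruns lipid exchange, so your screen may be hiding good blends, and a longer wait is unlikely to help.

Prewarm a fresh plate until the wells have spent 5 minutes at 30 °C. Dispense the cyclodextrin in one portion, mix immediately and hold for 10 minutes. Then chill, clarify and inject. Check a few wells first to confirm that the peaks sharpen, and rank blends by height and width at 280 nm.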